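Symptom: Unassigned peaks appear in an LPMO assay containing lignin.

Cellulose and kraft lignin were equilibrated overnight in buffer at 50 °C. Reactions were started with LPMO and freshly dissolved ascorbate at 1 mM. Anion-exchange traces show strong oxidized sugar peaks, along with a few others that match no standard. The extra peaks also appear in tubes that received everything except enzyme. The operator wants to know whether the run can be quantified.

Likely cause: Peaks that form without enzyme are reagent background. Ascorbate gives peaks of its own, and lignin preparations can contribute others.

What to rule out: An advance incubation matters when lignin alone must supply the LPMO's electrons. In that case, a day in warm buffer with cellulose can reduce the product even though nothing is poured off, and fresh lignin, cellulose and enzyme should go in together. These reactions received fresh ascorbate along with the enzyme, so they did not depend on lignin for reduction, and product is plentiful. The overnight step gives no reason to reject them.

Action: Quantify the run in the normal way. Overlay each trace on its enzyme-free blank, exclude the peaks that are only background, and integrate the oxidized sugars. Subtract any blank signal within those retention windows. Report the result as activity with ascorbate present.

If you later omit ascorbate: Revisit the schedule. Experience with the timing effect is inconsistent across labs, so compare replicate held and newly mixed reactions with your own enzyme.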